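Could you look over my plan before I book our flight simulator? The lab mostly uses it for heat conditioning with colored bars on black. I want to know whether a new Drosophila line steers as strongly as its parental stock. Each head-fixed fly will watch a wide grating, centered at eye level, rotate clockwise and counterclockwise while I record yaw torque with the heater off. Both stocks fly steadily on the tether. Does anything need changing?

Your layout can stay as it is. Height becomes a concern when flies must remember which pattern on a black background was paired with heat. In that task, eye-level patterns can yield almost no memory, so they are centered 10° to 20° above the eye's equator. You are measuring the optomotor response to a wide grating, which requires no learned association and has no clear dependence on elevation.

1. Use flies matched for age and sex, mount them consistently, and alternate the stocks through the day.
2. Calibrate the torque meter, and hold grating speed, contrast and stripe width constant.
3. Present both directions equally often, with stationary pauses between them. Discard periods in which flight stops.
4. With clockwise torque counted as positive, calculate each fly's response as (mean torque during clockwise motion − mean torque during counterclockwise motion)/2. This cancels any constant turning bias.
5. Compare the stocks using one value per fly.

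You can read a reliable difference as a difference in optomotor steering.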